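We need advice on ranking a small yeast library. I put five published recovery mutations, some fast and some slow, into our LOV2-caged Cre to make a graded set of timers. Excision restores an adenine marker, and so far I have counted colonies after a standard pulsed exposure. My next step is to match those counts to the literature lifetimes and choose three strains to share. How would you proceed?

Before ranking anything, plate an unexposed, equally aged culture of every variant and the parent. Assume several will yield extra colonies, because tuning recovery either way can break the enzyme's restraint. Your highest count might belong to your worst switch.

Remove strains with high unlit conversion or little light response. Rank the rest by how conversion falls as pulses move apart, since literature lifetimes can greatly exaggerate differences between fusions. You may not find three distinct timers. The supporting data are sparse and inconsistent across groups, so verify this on your plates.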